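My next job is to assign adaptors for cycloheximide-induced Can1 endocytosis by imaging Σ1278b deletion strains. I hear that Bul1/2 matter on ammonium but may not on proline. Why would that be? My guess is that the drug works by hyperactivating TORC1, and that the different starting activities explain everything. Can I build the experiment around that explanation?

I can build on the effect itself: on ammonium without Can1 substrates, Bul1/2 are required and Art1 is not. TORC1 hyperactivation is only the likely trigger, perhaps aided by blocked recycling. The evidence that proline-grown cells need neither adaptor type is limited, and nobody knows the reason, so I can't present my guess as the mechanism. Chasing a low baseline with proline could simply hide Bul1/2. I will image treated and untreated wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells on ammonium free of arginine, lysine and histidine, and give the medium with my conclusion.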